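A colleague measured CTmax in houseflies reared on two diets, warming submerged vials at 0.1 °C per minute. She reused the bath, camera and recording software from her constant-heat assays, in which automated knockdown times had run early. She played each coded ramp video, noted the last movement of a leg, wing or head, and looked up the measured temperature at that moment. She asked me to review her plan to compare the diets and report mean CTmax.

These endpoints came from a person watching the flies' body parts. Inflated CTmax is a concern when software applies a static noise threshold to a water-bath ramp, where a bubble or flicker after coma can count as the last movement. No threshold chose her endpoints, and she can tell a bubble from a leg. The software's early knockdown times are equally irrelevant to these values. I told her to go ahead as planned, comparing the diets and reporting each mean with its confidence interval, the ramp rate and her endpoint definition.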